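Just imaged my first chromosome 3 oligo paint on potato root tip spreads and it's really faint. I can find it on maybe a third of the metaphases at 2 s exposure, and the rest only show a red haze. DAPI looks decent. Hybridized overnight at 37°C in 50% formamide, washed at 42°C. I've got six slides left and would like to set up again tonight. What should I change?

My best bet is leftover cytoplasm, which both blocks the probe and causes red haze, even when DAPI looks decent. Check your slides under phase contrast for a grey film over the metaphases, and use the cleanest two tonight.

- Treat both with 10 µg/ml pepsin in 10 mM HCl at 37°C for 5 to 10 minutes. Rinse in 2x SSC, postfix in 4% formaldehyde for 10 minutes, rinse again and dehydrate through ethanol.
- Give one your previous probe amount and the other two to three times as much, since too little probe is the next suspect. Around 200 ng per slide is typical, with 10% dextran sulfate.
- Denature in 70% formamide, 2x SSC at 70°C for 2 minutes, then dehydrate through cold ethanol. Measure the temperature inside the jar, because incomplete denaturation also weakens signal.

Keep your hybridization and wash temperatures, and mount in antifade.

If both slides improve, access or denaturation was the problem. If only the higher dose works, keep that dose. If both stay faint, save the other four while you check the probe's concentration and labelling, then try a two-night hybridization or, for a biotin or digoxigenin probe, another antibody layer. If it's a sparse, double-stranded paint with flanks for secondary oligos, test co-hybridizing four dual-labelled secondaries (both flank sequences and their reverse complements) to add dyes to both strands.

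If you have a working 5S rDNA probe in another colour, add it tonight. Bright rDNA beside faint paint points towards the paint itself.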